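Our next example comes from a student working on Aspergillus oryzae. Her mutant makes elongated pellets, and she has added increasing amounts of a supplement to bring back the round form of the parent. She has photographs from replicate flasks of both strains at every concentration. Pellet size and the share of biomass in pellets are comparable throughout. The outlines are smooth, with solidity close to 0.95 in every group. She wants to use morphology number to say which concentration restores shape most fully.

These scores arise from tracing each pellet, and for an oval they come to roughly solidity divided by aspect ratio, all raised to the power 1.5. Now, if healthy hyphae were returning in tufts, solidity would drop and could cancel the gain in roundness. But look at her outlines. They stay smooth, and solidity holds steady, so the score simply follows elongation, which is the defect she cares about. She should average morphology number within each flask and choose the concentration that comes closest to its parent control.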